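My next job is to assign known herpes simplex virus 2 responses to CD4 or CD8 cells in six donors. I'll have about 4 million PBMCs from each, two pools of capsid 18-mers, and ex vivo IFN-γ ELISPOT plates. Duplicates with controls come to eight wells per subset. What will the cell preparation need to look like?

Spots come from individual secreting cells, and CD8 cells still secrete while attached to M-450 Dynabeads, giving counts close to those of CD4-depleted PBMCs. One anti-CD8 separation thus fills my wells, whereas two depletions would take 8 million cells. I can't flip it, since bead-selected CD4 cells underperform. Nor can I use either dose throughout without losing spots from one subset.

With another antigen or bead, I'd test agreement beforehand. Here I'll resuspend each fraction in 0.8 ml and plate 100 µl per well, reading CD8 from bound cells at 3.3 µg/ml per peptide and CD4 from unbound cells at 0.33 µg/ml.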